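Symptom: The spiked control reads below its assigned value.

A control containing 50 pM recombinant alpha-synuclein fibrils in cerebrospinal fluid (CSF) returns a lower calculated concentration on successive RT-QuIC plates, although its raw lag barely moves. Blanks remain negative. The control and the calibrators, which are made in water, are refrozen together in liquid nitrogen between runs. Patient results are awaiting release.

**Likely cause:** The calibrators have accelerated. In water, one freeze-thaw can bring lags forward and five more so, chiefly at low doses. CSF dilutions show little apparent change, so identical handling offers no protection.

**Remedy:** Repeat the plate with single-use concentrate freshly diluted in seed-negative CSF. This fluid stimulates some assays and inhibits others, so compare a fixed spike across several donors and water. Release patient quantities as approximations.

**Confirmation:** The freezing effect is not widely verified. Run each diluent's series after zero, one and five cycles, and compare slopes.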